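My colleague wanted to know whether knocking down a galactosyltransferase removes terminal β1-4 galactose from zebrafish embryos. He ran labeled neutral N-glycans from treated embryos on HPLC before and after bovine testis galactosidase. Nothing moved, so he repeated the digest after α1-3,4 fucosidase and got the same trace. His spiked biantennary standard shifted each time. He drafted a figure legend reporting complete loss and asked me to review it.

Replace "complete loss" with "resistant, unresolved," and get a mass for every peak. Zebrafish can add a second, β1-4-linked galactose onto the galactose of Lewis x. In egg glycans, that addition withstands bovine galactosidase and also blocks the fucosidase, so embryos retaining it could give exactly these traces. The spike proves activity only on galactose attached to GlcNAc. Fragment any peak with surplus hexose, looking for an antenna containing two hexoses, one HexNAc and one fucose. Confirm its linkage against authentic standards before judging the knockdown.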